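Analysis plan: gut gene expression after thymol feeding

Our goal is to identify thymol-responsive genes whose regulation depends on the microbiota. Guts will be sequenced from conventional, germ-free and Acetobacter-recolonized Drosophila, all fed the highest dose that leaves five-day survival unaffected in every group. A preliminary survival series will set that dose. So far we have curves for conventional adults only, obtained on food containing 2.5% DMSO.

Dose finding and sequencing will both use 0.25% DMSO, and the conventional curves will be repeated. The inherited 2.5% can itself kill germ-free adults, which could leave no dose looking tolerable and fill the libraries with responses to solvent injury. Adding a solvent-free arm would only document that failure.

Stocks will be made at 400 times the final dose, confirmed dissolved, filter sterilized and added at 250 µL per 100 mL of food. Because evidence for this level is limited to one strain, we will first compare vehicle with solvent-free food in our germ-free flies for five days.

All three microbial conditions will then carry both controls, scored by sex. The recolonized group needs its own pair because restoring bacteria does not ensure tolerance. If vehicle survival falls below solvent-free survival in any condition, we will lower the DMSO and repeat before collecting RNA.

Once the controls agree, we will select the dose and calculate expression changes against each condition's own vehicle, then compare those changes across conditions.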